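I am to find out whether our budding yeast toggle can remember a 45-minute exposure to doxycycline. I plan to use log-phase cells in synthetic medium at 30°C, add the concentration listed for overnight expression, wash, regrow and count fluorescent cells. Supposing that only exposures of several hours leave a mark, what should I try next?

Every one of those negatives would rest on a single input strength, picked for a more forgiving job. Below its threshold, a capable system looks much like an incapable one. Proteasomes, the cell's protein shredders, show this: an inhibitor dose set on a sensitive subtype leaves another partly active, as though some of its particles lacked the target.

My forgiving job is overnight expression. A short pulse might need far more drug, and I could end up rebuilding a circuit that was fast enough already.

A toggle's minimum pulse can depend on dose. In an E. coli toggle, fivefold more inducer can turn hours into about half an hour, probably through quicker repressor inactivation. For yeast that is only a suspicion, so I'll try 1, 2.5, 5 and 10 times our dose for 15, 30, 45 and 60 minutes, plus a long exposure, checking growth throughout. After two washes and several doublings, a control lacking the feedback repressor should be dark. Only then will I quote a minimum, with its concentration.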